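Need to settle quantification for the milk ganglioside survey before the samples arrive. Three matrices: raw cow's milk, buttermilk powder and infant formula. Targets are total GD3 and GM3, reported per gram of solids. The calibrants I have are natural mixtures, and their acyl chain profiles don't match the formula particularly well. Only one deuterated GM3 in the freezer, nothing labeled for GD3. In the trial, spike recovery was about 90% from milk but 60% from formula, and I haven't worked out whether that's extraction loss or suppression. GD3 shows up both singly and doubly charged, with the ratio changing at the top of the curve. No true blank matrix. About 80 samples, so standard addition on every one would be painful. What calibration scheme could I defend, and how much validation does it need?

I'd use standard addition on one pooled sample per matrix, then apply each slope to the individual samples of that type. That needs no blank and only three curves.

1. Diagnose the formula first. Compare spikes added before extraction, after extraction and to solvent, in triplicate, subtracting endogenous signal. Before versus after gives recovery, and after versus solvent gives suppression. For suppression, dilute five- to tenfold or improve phospholipid removal. For losses, reduce the sample load and re-extract.

2. Add deuterated GM3 to everything before extraction. It won't reliably correct GD3, which extracts and ionizes differently, so rely on the matrix slope for GD3 unless the ratio demonstrably improves precision.

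3. Spike each pool before extraction at zero and five levels, up to about three times endogenous. Divide sample responses by that slope without subtracting the intercept, which represents the pool's own content.

4. Quantify GD3 on the stronger charge state, usually the doubly charged ion, and monitor the other. Stop the curve where their ratio drifts and dilute anything higher, since summing them won't necessarily cure saturation.

5. Sum the same comprehensive species list in calibrants and samples, including the 22:0, 23:0 and 24:0 chains abundant in milk. Standard addition won't fix the acyl mismatch, so report calibrant equivalents and estimate the bias against a second mixture, preferably milk-derived. HILIC helps because each class elutes together.

For validation, run each pool unspiked and at two spike levels, in triplicate on three days. Aim for 80 to 120% corrected recovery and CVs within 15%, or 20% at the quantification limit, estimated from diluted extracts. Check dilution linearity, carryover and extract stability once, measure solids on every sample, and run a pooled QC every ten injections.

Finally, do individual standard additions on three milks, three powders and five or six dissimilar formulas. Slopes within about 15% of their pool justify the scheme. If formulas disagree, group them by type, such as hydrolyzed or MFGM-enriched, and reserve individual additions for the outliers.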